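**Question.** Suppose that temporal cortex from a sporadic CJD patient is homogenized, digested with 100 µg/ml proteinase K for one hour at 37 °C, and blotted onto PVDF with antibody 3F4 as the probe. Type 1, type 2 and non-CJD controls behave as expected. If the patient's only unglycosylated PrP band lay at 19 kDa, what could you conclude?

**Model answer.** The identification depends on a single mobility, which misleads whenever a second species travels the same distance and is also detected. PrP typing has such a case. After only 5–10 µg/ml proteinase K, antibody 1E4 can reveal a 19 kDa band in type 1 or protease-sensitive abnormal PrP, perhaps by favoring a short, weakly resistant fragment. A blot made that way establishes no type.

That confusion, however, involves 1E4 detecting material left by mild digestion, and neither is present here. This is conventional 3F4 typing after stringent digestion, with controls showing that the types resolve and that normal PrP is gone.

The sample therefore contains type 2 PrP^Sc. Report type 2 for this region in the usual way, giving the band size, antibody and digestion conditions. No further blot is needed.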